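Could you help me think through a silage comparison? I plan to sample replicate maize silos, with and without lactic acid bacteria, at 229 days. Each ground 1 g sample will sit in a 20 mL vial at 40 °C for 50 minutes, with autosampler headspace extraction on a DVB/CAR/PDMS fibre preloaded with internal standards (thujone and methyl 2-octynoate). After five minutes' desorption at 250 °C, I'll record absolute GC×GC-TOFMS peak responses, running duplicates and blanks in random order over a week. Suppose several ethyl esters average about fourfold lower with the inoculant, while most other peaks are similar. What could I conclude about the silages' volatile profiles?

The natural reading is that the inoculated silages have a selectively lower ethyl ester signal against a broadly similar volatile background. That makes biological sense, because these esters form from ethanol and fermentation acids, and an inoculant can change the supply of both.

Since you are using absolute responses, I would ask whether fibre ageing or detector drift over the week could produce the difference. For that to happen, sensitivity would have to change several-fold, the inoculated samples would have to fall mostly in the insensitive runs, and the loss would have to affect these esters while sparing most other compounds. With controlled extraction time and temperature, variation is more likely to be roughly tens of percent. Random run order spreads it across both treatments, so it adds scatter and is very unlikely to favour one group. The similar responses for most other peaks also argue against a general change in sensitivity. Your duplicates and preloaded standards would reveal a large shift, and methyl 2-octynoate is itself an ester. Drift could blur a small difference, but it is not a credible source of a fourfold one in this design.

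The straightforward reading therefore holds. Average the duplicates and use the silo as the unit of replication, allowing for the number of peaks tested. With agreement among replicate silos, you can conclude that inoculation lowered the headspace responses of these ethyl esters about fourfold at 229 days, while leaving most of the detected profile similar. Report this as a relative difference for each compound under your extraction conditions. Reduced ethanol availability or altered esterification would be a reasonable explanation to propose, although the profile alone does not establish the mechanism.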